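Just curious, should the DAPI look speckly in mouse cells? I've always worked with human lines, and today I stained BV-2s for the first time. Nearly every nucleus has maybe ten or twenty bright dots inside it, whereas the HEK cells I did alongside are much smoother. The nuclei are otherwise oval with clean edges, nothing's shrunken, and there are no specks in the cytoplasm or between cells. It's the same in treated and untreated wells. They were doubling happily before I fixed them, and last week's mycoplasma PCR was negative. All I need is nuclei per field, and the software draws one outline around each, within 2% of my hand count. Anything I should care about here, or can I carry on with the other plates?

Yes, that's normal for mouse cells, and you can carry on with the other plates. The dots are chromocenters, clusters of tightly packed, AT-rich satellite DNA from around the centromeres. DAPI prefers AT-rich DNA, so they light up strongly, and ten or twenty per nucleus is typical. Human cells don't form such prominent clusters, which is why your HEKs look smoother.

The only practical catch would be software splitting one speckled nucleus into several objects, and your 2% agreement with hand counts shows that yours isn't. Keep the same imaging and analysis settings for the remaining plates.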